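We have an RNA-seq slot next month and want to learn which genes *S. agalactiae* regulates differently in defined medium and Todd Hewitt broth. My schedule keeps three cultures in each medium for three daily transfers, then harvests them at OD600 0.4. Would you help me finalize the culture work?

Split the cultures between media on harvest day. Daily transfers in defined medium can enrich *fabT* mutants, sometimes in the first overnight. Because FabT represses fatty acid synthesis genes, a genetic change in that arm could look like regulation by the medium.

Raise three independent overnights in Todd Hewitt, refresh them in the same broth to OD600 0.4, and keep a pellet of each. Wash twice in sugar-free defined medium, then divide each between the two media at 0.05. Harvesting at 0.4 gives log2(0.4/0.05) = 3 generations. Confirm that log OD is rising linearly by then. If it is not, add a same-day step of two or three doublings to both arms.

Collect DNA alongside every RNA sample, and Sanger sequence *fabT* from these populations and the starting pellets. Repeat any culture showing mixed peaks or overlapping traces, bearing in mind that variants under about 15–20% can escape detection. Little is known about how widely this selection applies across strains and recipes, so your own samples are the best guide.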